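A test whose strength was settled on a responsive target may get nothing from a less responsive one, so that "less" is recorded as "none". The yeast complex HOPS, for example, links artificial membranes containing a percent or two of the lipid PI3P. Its relative CORVET looks inactive on these, but works in a suitable mixture containing about ten percent.

Touch testing has the same difficulty. Filaments for rat paws commonly stop at 15 g, while the chin of a feeding rat often needs more force to provoke withdrawal. A paw series can therefore record no response from skin that feels perfectly well.

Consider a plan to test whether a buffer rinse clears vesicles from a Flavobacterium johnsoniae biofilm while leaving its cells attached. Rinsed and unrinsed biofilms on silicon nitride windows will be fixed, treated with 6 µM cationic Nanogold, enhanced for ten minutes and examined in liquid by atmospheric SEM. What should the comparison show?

Gold labelling corresponds to the customary lipid recipe and the paw filaments. It is sufficient for cells, as those are for HOPS and paws, but leaves vesicles obscure, probably because their small surfaces take up too little metal. Both biofilms will seem poorer in vesicles than they are, and the rinsed one may be pronounced clean while many remain.

The analogy does not supply the cure. More lipid or force rescues the other tests, whereas extra gold is not an established solution. Vesicles should be counted after an additional stain directed at their membranes.

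Working in a fume hood, treat the gold-enhanced dishes for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in cacodylate buffer containing calcium. Continue with filtered 1% thiocarbohydrazide for 20 minutes, 2% aqueous osmium for 30, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for two minutes, washing with water after each. Credit the rinse only if vesicles are plainly visible in the unrinsed dishes and scarcer in the rinsed ones.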